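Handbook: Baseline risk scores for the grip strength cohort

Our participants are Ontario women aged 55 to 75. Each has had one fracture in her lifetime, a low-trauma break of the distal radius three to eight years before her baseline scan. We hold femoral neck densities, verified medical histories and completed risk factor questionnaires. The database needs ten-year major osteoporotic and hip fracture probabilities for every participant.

Most people would run Canadian FRAX and store its output directly, and that is correct for this cohort.

1. Read the history for number, site and date. FRAX understates risk after old multiple fractures, which call for multipliers of 1.3 for major fracture and 1.7 for hip fracture. It also does so after one old clinical vertebral fracture, which calls for 1.3 on major fracture alone. Our participants each have a single wrist fracture, so neither case applies. All the breaks are over two years old, so no recency adjustment applies either.
2. Enter the clinical risk factors and femoral neck density, because that is the skeletal site the model expects.
3. Answer "yes" to prior fracture. A low-trauma wrist fracture qualifies, and this answer adequately represents its lasting risk.
4. Save both probabilities unchanged, since scaling them up would overstate these women's risk.
5. Flag values reaching 20% for major fracture or 3% for hip fracture, so that the database reflects the usual thresholds.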